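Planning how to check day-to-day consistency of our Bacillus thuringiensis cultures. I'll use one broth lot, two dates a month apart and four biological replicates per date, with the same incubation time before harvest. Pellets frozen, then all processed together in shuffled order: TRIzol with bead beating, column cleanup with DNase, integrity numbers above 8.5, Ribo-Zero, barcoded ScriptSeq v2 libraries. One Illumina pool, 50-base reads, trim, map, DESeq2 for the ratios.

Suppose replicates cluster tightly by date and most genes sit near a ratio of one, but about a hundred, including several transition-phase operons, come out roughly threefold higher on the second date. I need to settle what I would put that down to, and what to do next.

If I ended up with the wrong explanation despite good RNA and tight replicates, where would I have gone astray? Shuffled processing and a single pool make extraction, depletion and sequencing poor explanations for a split by date. My controls cannot see anything shared by all four cultures before that point, which leaves growth, harvest and storage.

The first pellets spend an extra month frozen. Could that distort the ratios while the ribosomal RNA still looks intact? It would have to deplete particular operons threefold while sparing most messages. At a steady −80 °C, without thawing, that is very unlikely.

Harvest is more plausible, because bacterial messages turn over within minutes and a dense, warm pellet quickly runs out of oxygen. A delay on one date could change expression without hurting integrity numbers. However, I would expect anaerobic or general stress genes to lead that list, and prompt, matched handling should keep the effect small.

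Then there is my assumption that equal incubation time means equal physiological state. Near the end of exponential growth, regulators such as AbrB, Spo0A and PlcR switch their targets steeply. A slightly different inoculum, temperature or aeration could put one day's cultures a fraction of a doubling ahead, which could readily give threefold changes in these operons. That is exactly the kind of inconsistency I set out to detect.

I would therefore put the result down to real day-to-day variation in the cultures, most likely with the second batch slightly further into transition phase, although two dates cannot identify the cause or its usual size. Next I would record growth curves on several dates, standardise the starter culture, and harvest at matched density and growth phase with immediate RNA stabilisation. RT-qPCR of a few affected operons across that window should show whether the gap closes when phase is matched. In later experiments I would block by culture date.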